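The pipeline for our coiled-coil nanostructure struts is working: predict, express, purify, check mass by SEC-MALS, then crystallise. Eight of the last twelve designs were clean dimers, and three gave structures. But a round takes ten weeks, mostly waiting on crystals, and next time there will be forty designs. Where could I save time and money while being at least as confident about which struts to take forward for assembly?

Replace routine crystallisation with batched synchrotron small-angle X-ray scattering (SAXS). A strut needs the right length, stiffness and oligomeric state in solution, and crystals gave you a structure for only three of your eight good dimers. SAXS should report on nearly all of them.

1. Book mail-in time when you order the genes, ideally already cloned. Predict competing trimers, tetramers and antiparallel arrangements first, and deprioritise designs with convincing alternatives.
2. Express all forty in parallel at small scale, and scale up only the soluble ones. About 1 to 2 mg each will cover the measurements.
3. Keep SEC-MALS as the first gate, since a third of your last designs were not clean dimers.
4. Add CD melts at about 0.2 mg/mL in assembly buffer. Look for cooperative unfolding well above your assembly temperature, remembering that dimers become less stable on dilution.
5. Send survivors for SAXS at roughly 1, 2 and 4 mg/mL, with their actual dialysate as the blank. Use SEC-SAXS for any prone to aggregation, which inflates apparent length.
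6. Rank them by fit to the design in FoXS or CRYSOL, maximum dimension and cross-sectional radius. Expect about 0.15 nm of length per residue in each chain, and a radius of roughly 0.8 to 0.9 nm. A short dimension or poor fit flags bending, fraying or incorrect assembly. Half the length with a radius of 1.0 to 1.4 nm suggests chains folded back into a four-helix dimer, which would still pass SEC-MALS. Include any tags in the models.
7. Try the best in small assembly reactions, checked by native gel or negative-stain EM.

Before switching, run your three solved struts and a couple of failures through the same measurements to set realistic pass criteria. Check the solved struts' length and thickness before using them as standards, since prediction and crystallisation can favour the same packing even when another dominates in solution. Include the five dimers without structures, since you may already have more usable struts.

SAXS will rarely settle helix orientation or register. Where attachment geometry depends on orientation, check finalists by terminal disulfide formation or FRET. Keep crystallography running in the background for new design families or junctions needing atomic detail. With beamtime booked ahead, four to five weeks per round is a reasonable target.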